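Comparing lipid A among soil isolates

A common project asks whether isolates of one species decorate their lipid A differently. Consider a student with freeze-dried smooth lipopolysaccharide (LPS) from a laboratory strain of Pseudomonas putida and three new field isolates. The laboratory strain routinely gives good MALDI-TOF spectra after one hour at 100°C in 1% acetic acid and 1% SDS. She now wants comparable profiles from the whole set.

Her first task is to establish that each isolate actually releases its lipid A. Although the susceptible bond lies in the conserved inner core, a resistant strain may require around four times the usual acid, detergent and heating time. The spectrum gives no reliable warning, because uncleaved LPS is almost invisible and a small, possibly unrepresentative fraction can produce tidy peaks. Set aside spare material and a day or two for the following procedure.

1. Give a small portion of each LPS the routine treatment, including a strain known to cleave.
2. Separate equal amounts of treated and untreated material by SDS-PAGE, add a lane of untreated material diluted tenfold, and stain with silver. The O-antigen ladder should vanish. A remnant weaker than the diluted lane indicates at least roughly 90% cleavage. For rough LPS, follow the intact band or use thin-layer chromatography.
3. Where the ladder survives, raise both acid and SDS to 2%. Heat at 100°C for about four hours, removing an aliquot for the gel every hour. Repeat at 4% if needed.
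4. Treat the bulk sample with the gentlest combination that clears the ladder. Strains that passed the first gel stay on the routine recipe, since needless hydrolysis degrades lipid A.
5. Confirm any escalated result on an independent LPS preparation, using a second method such as 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours.
6. Inspect the spectra for loss of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains. Both methods could inflict the same damage, so also compare an easily cleaved strain under routine and stronger conditions.
7. Report each strain's treatment.

The evidence on resistance is sparse, and core differences are only its suspected cause. An unfamiliar serotype is grounds for caution, but the gel decides whether to escalate.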